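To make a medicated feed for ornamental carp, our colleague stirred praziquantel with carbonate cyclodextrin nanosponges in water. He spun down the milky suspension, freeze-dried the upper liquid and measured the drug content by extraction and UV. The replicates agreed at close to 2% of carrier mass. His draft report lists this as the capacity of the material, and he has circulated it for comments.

The value may reflect the procedure more than the material. Undissolved praziquantel cannot enter the network, and any loaded particles in the pellet were discarded. Dissolving the drug fully in ethanol and recovering the solid can give up to roughly ten times more, despite weaker cavity binding. Support for that gain is limited, so he needs to check it with this drug.

After confirming that the polymer stays insoluble and workable in absolute ethanol, he should stir 5 mg/mL carrier in 10 mg/mL drug for 48 hours, in the dark at room temperature. He should then filter and dry the solid for about three days at 25 °C, treating water and 50% ethanol controls identically.

For the UV assay, 20 mg goes into 10 mL of ethyl acetate for an hour's sonication and overnight stirring. The report should compare solvents by 100 × drug mass / carrier mass. Because surface residue inflates this figure, he should also compare the product with a physical mixture by electron microscopy, infrared, solid-state NMR and release testing.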